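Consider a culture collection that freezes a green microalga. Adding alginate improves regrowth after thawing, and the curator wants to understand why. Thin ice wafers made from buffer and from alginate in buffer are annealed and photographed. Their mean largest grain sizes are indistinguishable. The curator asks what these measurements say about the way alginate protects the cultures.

Such measurements come from an assay designed to measure a compound's intrinsic activity, so cells are routinely omitted. Yet cells can change how an additive behaves, and one that is inactive alone may inhibit recrystallization in the suspension actually frozen.

Prepare four samples: buffer, alginate in buffer, washed algae in buffer, and alginate plus washed algae. Use the protective alginate concentration and match cell densities, including the density used for storage. The algae-only sample accounts for cells simply obstructing ice growth.

Drop 6 μL from about 1.5 m onto a slide at −78 °C, then anneal at −8 °C for 20 minutes. Under polarized light, average the sizes of the ten largest crystals per field to obtain G. Use at least three independent replicates.

Inhibition is cell-dependent if G(alginate + algae)/G(algae) lies clearly below both one and G(alginate)/G(buffer). It may then contribute to protection, although causation remains unproven. If both ratios stay near one, the case against the mechanism is much stronger. Evidence for this effect is limited, and it may not extend to algae.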